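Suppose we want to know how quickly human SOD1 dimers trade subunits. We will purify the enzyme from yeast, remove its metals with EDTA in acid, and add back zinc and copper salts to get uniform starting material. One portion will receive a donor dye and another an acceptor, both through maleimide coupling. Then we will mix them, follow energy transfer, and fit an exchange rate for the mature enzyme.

Most of you would confirm metals and activity, then add dye. But neither test measures thiols, and human SOD1 reloaded this way loses most of its free cysteine labeling. Your dyes could end up reporting on an unrepresentative minority.

So first react the yeast isolate, the metal-free intermediate and the reloaded stock with fresh 5 kDa maleimide-PEG in SDS. Run a gel and compare the fractions of chains shifted upward, alongside metal occupancy. If reloading has cost you labeling, put your dyes on the yeast isolate and report its exchange rate at its measured occupancy.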